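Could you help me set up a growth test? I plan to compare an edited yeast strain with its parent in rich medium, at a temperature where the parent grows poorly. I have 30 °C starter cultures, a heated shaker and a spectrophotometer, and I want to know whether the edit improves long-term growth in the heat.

Allow a week, because an overnight tie can conceal a useful edit. In CEN.PK yeast in YPD at 40 °C, substituting Kluyveromyces marxianus ERG1 for the native gene improves 24-hour density detectably only from the third daily passage. Your edit may or may not show a delay, so start by tracking every passage.

Inoculate five independent cultures per strain at OD600 0.1. Keep them hot, measuring and restarting them at 0.1 in fresh medium every 24 hours. Make your decision on the settled densities after roughly seven passages.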